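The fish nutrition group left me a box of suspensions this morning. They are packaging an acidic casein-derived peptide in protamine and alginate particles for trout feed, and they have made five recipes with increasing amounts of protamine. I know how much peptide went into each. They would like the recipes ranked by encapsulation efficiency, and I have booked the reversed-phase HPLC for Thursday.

Ordinarily I would read the supernatants against pure peptide, but that assumes equal recovery from every injection. With little protamine around, some acidic peptide may be held back until the following run, and raising the acetonitrile may not release it. My calibration would flatten, understating encapsulation, and differing protamine leftovers could distort the ranking.

Every vial therefore needs enough protamine. After spinning out the particles, I'll give all standards and supernatants the same 75 µg/mL addition, including those from protamine-rich recipes. That means 10 µL of 1.5 mg/mL stock into 190 µL. With concentrations expressed before spiking, efficiency is 100 × (1 − free/applied).

Leftover alginate might precipitate with the spike, so I must look for cloudiness and check recovery of peptide added to a real supernatant. Turbidity or coelution would rule out this recipe.

The dose is only a starting point borrowed from another peptide. On Thursday I'll first run protamine-only blanks after spiked and unspiked top standards. I want essentially no peptide after the spiked one, and no further gain in area with extra protamine.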